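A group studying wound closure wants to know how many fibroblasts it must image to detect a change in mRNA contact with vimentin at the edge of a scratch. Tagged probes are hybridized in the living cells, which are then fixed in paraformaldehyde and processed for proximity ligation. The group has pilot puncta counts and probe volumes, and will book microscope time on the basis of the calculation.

Write expected puncta as N = eCV, with detection efficiency e, contact density C and probe volume V. Relative counting noise is roughly 1/√N, so lower efficiency demands more cells.

Hybridization precedes fixation, so fix for vimentin. Methanol (10 minutes) followed by acetone (2 minutes) gives higher N than 1% paraformaldehyde, even in cytoskeletal buffer, without detectably reducing V. Immunofluorescence can look unchanged and cannot reveal e.

Evidence for the gain is narrow, so compare N/V under both fixatives, with untagged and filament-disrupted controls. Calculate sample size from the better preparation's mean and variance.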